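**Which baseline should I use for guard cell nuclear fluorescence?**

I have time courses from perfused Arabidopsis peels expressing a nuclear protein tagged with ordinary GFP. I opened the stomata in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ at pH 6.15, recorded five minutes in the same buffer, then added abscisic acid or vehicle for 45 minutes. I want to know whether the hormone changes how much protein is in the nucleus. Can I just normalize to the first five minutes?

**Best answer:** Yes, and you can keep your buffer as it is.

The time to worry about that recipe is when you are measuring nuclear Ca²⁺ with an indicator such as NLS-R-GECO1. Its 20 µM CaCl₂ can set off calcium fluctuations that resemble hormone responses, so those baselines are recorded with the CaCl₂ left out. Your tag is ordinary GFP, which has no calcium-sensing domain and does not report those transients as flashes. Withdrawing calcium would change your conditions without fixing any fault in the readout.

Outline each nucleus, subtract the image background, and average the pretreatment frames to obtain F₀. Plot (F − F₀)/F₀ against time, then compare hormone with vehicle at matching times. Since both groups share the buffer and imaging schedule, the vehicle series accounts for bleaching and changes caused by perfusion itself.

Make sure the nuclei stay in focus, as movement can resemble protein loss. Summarize by plant before testing the difference, because nuclei from one peel are not independent replicates.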